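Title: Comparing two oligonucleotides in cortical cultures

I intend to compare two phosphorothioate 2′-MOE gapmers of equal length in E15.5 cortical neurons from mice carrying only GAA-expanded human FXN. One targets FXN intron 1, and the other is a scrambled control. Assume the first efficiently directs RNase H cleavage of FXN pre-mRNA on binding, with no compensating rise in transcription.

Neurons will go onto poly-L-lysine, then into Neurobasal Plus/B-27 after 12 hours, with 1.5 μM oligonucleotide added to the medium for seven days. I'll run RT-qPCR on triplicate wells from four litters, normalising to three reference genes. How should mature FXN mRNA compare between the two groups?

With no transfection reagent, the first question is whether enough gapmer will reach the nucleus. For delivery to hide the effect, the neurons would have to take up very little over the whole week. That is unlikely here. Phosphorothioate oligonucleotides bind cell-surface proteins and enter by endocytosis, primary cortical neurons take them up well unaided, and low micromolar concentrations are the usual range for this approach. The 2′-MOE wings and modified backbone resist nucleases, so 1.5 μM for seven days gives ample exposure.

Once in the nucleus, the gapmer can bind intron 1 in the pre-mRNA and recruit RNase H1. Although the intron is absent from the mature message, cutting it before splicing exposes the precursor to nuclear exonucleases, so fewer transcripts become mRNA. Existing mature FXN mRNA is not attacked, but a week allows plenty of time for it to turn over.

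The GAA expansion lowers baseline expression in both groups equally. Since you assume no compensating rise in transcription, nothing offsets the loss of precursor, and the scrambled control should leave FXN essentially unchanged. The size of the drop will come from your measurements, averaging the triplicate wells and comparing treatments within each of the four litters.

Mature FXN mRNA should be lower, probably substantially so, in neurons given the intron 1 gapmer than in those given the scrambled control.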